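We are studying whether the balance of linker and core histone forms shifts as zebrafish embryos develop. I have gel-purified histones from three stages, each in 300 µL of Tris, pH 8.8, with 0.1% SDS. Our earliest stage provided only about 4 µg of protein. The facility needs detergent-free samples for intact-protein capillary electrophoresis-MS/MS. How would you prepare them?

Use trichloroacetic acid (TCA) at about 25%. The usual acetone precipitation could wreck your comparison, because with alkaline eluates it can make H1 vanish and split other signals into artificial peaks 98 Da apart. A short incubation on ice will not reliably protect you.

Practice first on 4 µg of a standard containing all five histones, since evidence is slim and recovery at that load is uncertain. Compare input, eluate and final pellet band by band, and inspect the spectra for H1 and added peaks. TCA favors H1 over H4, so measure recovery at each stage's load and divide each family's amount by its recovered fraction.

For each tube, add 100 µL of 100% (w/v) TCA dropwise, mix, and leave on ice for half an hour. With the centrifuge at 4 °C, spin for 10 minutes at 10,000 × g. Wash the acidified pellet twice in 500 µL of ice-cold acetone, spinning for 5 minutes at 16,000 × g. Air-dry for 20 minutes, take up in 100 µL of LC-MS water, and vacuum-dry to clear the acetone. Finish in 50 mM ammonium acetate, pH 9.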